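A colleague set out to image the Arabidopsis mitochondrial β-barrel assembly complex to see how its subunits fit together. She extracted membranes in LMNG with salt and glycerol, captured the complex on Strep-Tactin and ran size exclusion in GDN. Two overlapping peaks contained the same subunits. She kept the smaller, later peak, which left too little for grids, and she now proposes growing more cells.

Scaling up would probably reproduce the same loss. The earlier peak may contain complexes that paired through exposed barrel edges after extraction, so it makes more sense to prevent pairing than to discard its products.

Unless there is evidence for a native oligomer, she should split one membrane batch and purify both halves in the cold. One half gets 200 mM arginine in the solubilization, wash and elution buffers, with the pH rechecked and detergent added last at extraction. Starting early matters, because arginine is not known to separate existing dimers. Both halves then undergo size exclusion without arginine.

She should compare the eluates and final concentrates by blue-native PAGE, looking for a shift toward the faster complex band. SDS-PAGE will show whether every subunit remains.

The evidence comes from a fungal complex, so her plant protein may need another additive. She can find candidates by following unfolding and aggregation from 20 to 95 °C at 1 °C per minute, with buffer and water controls. Each hit then needs the same split purification.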